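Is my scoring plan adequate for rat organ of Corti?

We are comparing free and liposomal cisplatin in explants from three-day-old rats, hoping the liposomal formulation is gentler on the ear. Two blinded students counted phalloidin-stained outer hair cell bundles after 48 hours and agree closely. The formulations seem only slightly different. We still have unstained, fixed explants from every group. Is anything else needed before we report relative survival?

Yes, you need to establish that those bundles have cells attached. In neonatal mouse explants, cisplatin can leave surface bundles without cell bodies, affecting on the order of 5 to 10% of cells, compared with a couple of percent for gentamicin. Both students would score these remnants as survivors, so their agreement offers no protection. That estimate has limited support and may not transfer to rats or liposomes, so measure it yourself.

Label the spare explants with phalloidin and anti-myosin VIIa. At matched cochlear positions, image equal lengths through the full cell depth and trace each bundle downward in individual optical sections. Accept it only when it joins its own labeled body. For each region, express the mean accepted count as a percentage of the mean in identically scored controls. List bodies that have lost their bundles separately.

Also calculate d, the fraction of bundles with no body, for every group:

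Intact survival = bundle-based survival × (1 − treated d) / (1 − control d).

If d differs between formulations, it could create or conceal a small advantage. Describe your existing counts as "bundles remaining."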